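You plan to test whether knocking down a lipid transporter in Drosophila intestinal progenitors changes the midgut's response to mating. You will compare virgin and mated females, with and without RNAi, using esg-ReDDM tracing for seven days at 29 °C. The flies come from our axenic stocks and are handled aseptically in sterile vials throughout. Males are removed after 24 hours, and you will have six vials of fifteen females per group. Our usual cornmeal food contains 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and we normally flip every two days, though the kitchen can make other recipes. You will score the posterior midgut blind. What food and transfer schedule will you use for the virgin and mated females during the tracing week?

The mated females will live in somewhat different vials from the virgins. They share the first day with males, then lay many more eggs, and theirs hatch. Since ReDDM accumulates a record of turnover across the week, anything in those vials that irritates the gut could be scored as a response to mating.

With conventional flies, my main worry would be microbes. Males bring them in, larvae spread them through the food, and the resulting load can stimulate progenitor division. Here both sexes are axenic and handled aseptically, so that route should be closed. Antibiotics or stronger preservatives would add an exposure without solving anything.

Larvae can still soften sterile food. At 29 °C, however, eggs take most of a day to hatch, so a two-day flip removes the females when the oldest larvae have fed for only about a day. Those are small, and I would expect little churning compared with older larvae. Daily transfers would reduce it further, but would also double the handling and the opportunities for contamination.

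Nipagin and propionic acid could influence feeding or lipid metabolism, which is relevant to your transporter. Still, every group gets the same familiar recipe, and although mated females will eat more of it, increased feeding is part of the response you want to measure. Removing preservatives or adding yeast would shift the baseline without a specific reason. The warm temperature is likewise shared by all four groups.

I will use the usual cornmeal food, sterile and from one batch, with both preservatives unchanged, and keep the two-day schedule. All groups, including virgins, will get the same handling and fresh vials when the males come out at 24 hours, then move on days three and five for dissection on day seven. My one check will be plating a swab from each final vial for contamination. I am fairly confident this will give a fair comparison.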